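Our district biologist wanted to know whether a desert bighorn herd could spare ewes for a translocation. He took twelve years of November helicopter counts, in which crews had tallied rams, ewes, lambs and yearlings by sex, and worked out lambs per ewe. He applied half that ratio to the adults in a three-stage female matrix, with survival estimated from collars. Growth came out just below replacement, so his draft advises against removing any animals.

That advice could change once recruitment is corrected. Crews often call yearlings of either sex ewes, in proportions that vary between flights, so a separate yearling tally does not guarantee a clean ewe count. Applying the diluted ratio only to adults can understate annual growth by a few percentage points.

He should recalculate each November's ratio as R = lambs / (ewes + all yearlings, whether male, female or unclassified). Female lambs are then 0.5 × R × (A + 2Y), with A adult and Y yearling females at that census. The doubling restores the yearling males in the denominator and implies no breeding by yearlings.

Given lamb, yearling and adult survivals SL, SY and SA, the top row is [R × SL, 0.5 × R × SY, 0.5 × R × SA], using next November's R. The first entry carries the doubling because those lambs will be yearlings. This assumes that crews encounter both yearling sexes equally, and it cannot recover missed lambs.

The bias in this herd is uncertain. Across comparable flights, he should check whether yearling females often fall short of half the previous year's lambs times their survival.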